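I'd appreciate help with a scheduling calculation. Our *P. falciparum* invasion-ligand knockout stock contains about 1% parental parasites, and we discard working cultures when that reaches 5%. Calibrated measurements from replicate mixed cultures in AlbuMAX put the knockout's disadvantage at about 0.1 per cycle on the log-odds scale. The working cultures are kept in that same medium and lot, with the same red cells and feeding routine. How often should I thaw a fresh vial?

Such drift arises because each line multiplies at its own rate in a given medium, making the log odds change linearly. An AlbuMAX estimate can mislead when applied to serum or to fitness generally. Your working cultures use the very conditions you measured, so apply your estimate directly.

The parent reaches 5% after [ln(0.05/0.95) − ln(0.01/0.99)]/0.1 cycles, which is about 16 cycles, or just over a month. Thaw every three to four weeks to leave a margin, and genotype occasionally to confirm that the stock is on course.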